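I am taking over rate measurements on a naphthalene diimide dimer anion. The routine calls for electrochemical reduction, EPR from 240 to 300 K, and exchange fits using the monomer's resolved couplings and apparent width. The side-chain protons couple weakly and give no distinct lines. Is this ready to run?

The routine never tests that width, and a fit will twist its free parameters around a faulty constant. Re-dating a frozen, roughly built cell family tree can likewise exaggerate growth, perhaps because wrongly placed cells can't be moved.

Hopping should average my side-chain couplings, leaving the borrowed width too large. I suspect misfits or inflated rates, though the evidence comes from a porphyrin and is thin.

So, not yet. Fitting well with halved couplings and unchanged widths wouldn't establish negligible protons or the fast limit, because proton narrowing probably can hide exchange broadening. I'll measure the hidden couplings by ENDOR, exchange them explicitly, and refit the monomer's residual width at each temperature. Then I'll fit rates with and without those protons to gauge the bias.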